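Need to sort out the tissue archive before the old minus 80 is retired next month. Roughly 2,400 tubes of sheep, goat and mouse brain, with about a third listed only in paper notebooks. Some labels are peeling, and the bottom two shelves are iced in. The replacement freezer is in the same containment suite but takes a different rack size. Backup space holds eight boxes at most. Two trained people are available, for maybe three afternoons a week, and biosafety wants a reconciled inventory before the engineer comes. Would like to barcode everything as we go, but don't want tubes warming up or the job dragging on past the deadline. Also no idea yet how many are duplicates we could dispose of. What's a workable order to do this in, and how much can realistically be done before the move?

Inventory and move box by box, and leave most barcoding and disposal until afterwards. Four weeks gives you about 36 hours as a pair. At one to two minutes per tube, full relabelling would take 40 to 80 hours, whereas checking roughly 30 boxes at 40 minutes each takes 20.

In week one, ask biosafety to approve that scope, order racks, cryogenic labels and dry ice, and get the new freezer cold. Have someone outside the suite transcribe the notebooks. Time one trial box to check the estimate.

In weeks two and three, work on dry ice with good ventilation, one person reading and the other recording. Barcode each box, photograph it and check every position against the list. Put tubes with peeling labels into individual labelled outer tubes straight away. Move finished boxes directly into the new freezer, keeping the eight backup spaces for queries. Free the iced shelves in short sessions with a plastic scraper, treating the ice as contaminated.

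Keep week four for discrepancies and the agreed prion decontamination before the engineer arrives. Expect to have everything moved and listed, with only a few hundred priority tubes barcoded. Flag duplicates now, but discard only after the owner signs off. If time slips, ask to move the remaining boxes sealed and reconcile them afterwards.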